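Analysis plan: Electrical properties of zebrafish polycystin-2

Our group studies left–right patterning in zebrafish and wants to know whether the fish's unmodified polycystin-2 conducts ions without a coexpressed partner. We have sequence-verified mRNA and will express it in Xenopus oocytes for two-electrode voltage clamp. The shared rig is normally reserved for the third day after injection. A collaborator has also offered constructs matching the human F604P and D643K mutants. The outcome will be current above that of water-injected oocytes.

We will move the main recording to day 7 and inject 90 ng of wild-type mRNA per cell. Polycystin-2 can be undetectable at that dose through day 5 yet measurable after a week, so the standard booking could wrongly suggest that a partner is essential. These conditions rest on one laboratory's work and may not transfer to the fish protein. We will check them using 30, 60, 90 and 120 ng on days 5 and 7, with spare oocytes in every group.

Cells will be held at −50 mV in buffered 100 mM NaCl with no calcium added. We will compare currents at the end of 400 ms steps, spanning −100 to +100 mV in 20 mV intervals, with those of equally old water controls.

To exclude leak, we will test whether the D643K equivalent suppresses the signal at a 1:1 mRNA ratio while having no effect alone.

The F604P equivalent cannot answer our question. Besides altering gating, that mutation can reverse the channel's response to polycystin-1.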